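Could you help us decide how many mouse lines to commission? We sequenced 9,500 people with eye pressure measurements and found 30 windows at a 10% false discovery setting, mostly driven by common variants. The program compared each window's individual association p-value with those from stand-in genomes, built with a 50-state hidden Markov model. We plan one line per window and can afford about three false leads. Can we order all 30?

Hold the order, because three may be an underestimate. With marginal p-values, hidden Markov knockoffs can miss their error target despite 50 states and common variants.

First, reselect using sequential regression knockoffs. Predict each dosage from neighbors outside its tight linkage cluster and their existing knockoffs, then add shuffled residuals.

Next, since support is only simulation-based, check that generator with your actual test. Plant realistic causal effects in hundreds of simulated traits on your genotypes, and average the false fraction selected. Order if that fraction times your new list's length is about three or fewer.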